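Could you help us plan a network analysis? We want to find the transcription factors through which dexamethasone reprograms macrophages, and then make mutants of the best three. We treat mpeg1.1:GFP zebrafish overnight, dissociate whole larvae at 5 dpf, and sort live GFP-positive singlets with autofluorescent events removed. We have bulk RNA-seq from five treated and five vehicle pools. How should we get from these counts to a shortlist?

Confirm which changes occur within macrophages before fitting any network. Your gates also admit metaphocytes, dendritic-like cells, NK-like cells and neutrophils, which already express *mpeg1.1* at 5 dpf. If dexamethasone alters their abundance, an NK-like factor such as *eomesa* could look like a macrophage regulator.

Repeat the comparison with single-cell sequencing, identify macrophages by multiple markers, and rank regulators from their summed counts per biological replicate. For bulk, additionally require red *mfap4*, but trust that unproven gate only after qPCR shows all four populations depleted, particularly dendritic-like cells.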